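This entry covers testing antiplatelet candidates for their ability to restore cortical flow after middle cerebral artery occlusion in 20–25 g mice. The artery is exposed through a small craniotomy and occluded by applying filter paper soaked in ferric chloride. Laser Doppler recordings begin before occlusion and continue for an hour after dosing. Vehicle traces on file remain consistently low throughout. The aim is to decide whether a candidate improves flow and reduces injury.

1. Use the existing occlusion procedure. Antiplatelet benefit can be hidden when an artery is blocked with bare nylon, because withdrawal alone may restore most flow. Collagen coating is meant for that circumstance. Here, ferric chloride produces a thrombus and control flow stays low, so no added stimulus is needed.
2. Calculate group sizes from the vehicle records, because they reflect the variability of this preparation.
3. Randomize animals, blind the operator, and keep ferric chloride concentration and exposure time constant, since differences in vessel injury could mimic a drug effect.
4. Express each reading as 100 × signal / preocclusion baseline, because raw Doppler values depend on probe placement. Compare candidate and vehicle over the same interval.
5. Exclude failed occlusions and surgical vessel ruptures by rules set in advance. Retain animals that simply fail to reperfuse, as dropping them would bias the outcome.
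6. Measure swelling-corrected infarct volume and neurological function at 48 hours, because improved flow alone does not establish that tissue was protected.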